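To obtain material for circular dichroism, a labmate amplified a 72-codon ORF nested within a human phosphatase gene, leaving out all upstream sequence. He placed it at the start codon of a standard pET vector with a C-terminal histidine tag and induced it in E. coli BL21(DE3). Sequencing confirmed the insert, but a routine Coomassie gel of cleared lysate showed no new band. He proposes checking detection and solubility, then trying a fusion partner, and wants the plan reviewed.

The usual approach is to clone the ORF alone, and its flaw in mammalian cells is that scanning ribosomes may skip an internal start stripped of its native leader. That leader can help enough to offset its upstream AUGs, although the evidence is limited. The benefit can be evident after DNA transfection, smaller after mRNA transfection, and reversed in extracts.

Here, however, the host is E. coli. Its ribosomes are recruited directly by the vector's ribosome-binding site and do not scan from a cap. There is no reason to restore the human leader, and his plan should proceed.

1. Check the existing sequence read for an intact ribosome-binding site, correct spacing to the start, and an in-frame tag with no intervening stop.
2. Grow a fresh transformant to an optical density of about 0.6 at 600 nm. Save an uninduced sample, and include a known expressing strain as a control.
3. Add 0.5 mM IPTG and split the culture, incubating half for three hours at 37 °C and half overnight at 18 °C.
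4. Retain whole-cell, soluble and pellet samples. His cleared lysate would have missed protein in inclusion bodies.
5. Run equal cell equivalents on a Tris-Tricine gel, because a product this small can merge with the dye front on a routine gel. Transfer briefly to a 0.2 µm membrane and probe for the tag.
6. If the protein is soluble, scale up the better condition. If it is insoluble or absent, try a cleavable N-terminal SUMO or maltose-binding protein fusion, and check for codons that are rare in E. coli.
7. Purify by nickel affinity, remove any fusion partner, and confirm the intact mass before exchanging into a buffer suitable for circular dichroism.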